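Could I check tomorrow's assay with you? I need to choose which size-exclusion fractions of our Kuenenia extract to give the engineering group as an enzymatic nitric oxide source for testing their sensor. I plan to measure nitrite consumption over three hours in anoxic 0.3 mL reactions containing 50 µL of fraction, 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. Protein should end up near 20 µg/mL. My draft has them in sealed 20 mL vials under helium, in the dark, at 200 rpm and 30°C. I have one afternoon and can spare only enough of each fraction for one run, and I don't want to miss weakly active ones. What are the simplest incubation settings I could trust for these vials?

The setting I would question most is the shaking, given so little liquid in so large a vial. Each reaction holds only 20 µg/mL × 0.3 mL = 6 µg of protein. Swirling it for three hours continually exposes it to glass and the gas interface, which risks inactivating enough enzyme to make a weak fraction look empty.

Would you lose anything by keeping it still? All the reactants are dissolved, so no gas needs to be driven in. Nitric oxide could inhibit if it accumulated, but 0.3 mL over roughly 3 cm² is about 0.1 cm deep. Its diffusion time is around depth squared over diffusivity, or 0.01 cm² ÷ 0.00002 cm²/s = 500 seconds. A beaded drop would be slower, but should still vent into the large headspace during the run.

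Evaporation could mask consumption by concentrating the nitrite, but saturating the headspace at 30°C takes only 30 mg/L × 0.02 L = 0.6 mg of water. That is negligible in a sealed, evenly warmed vial. Darkness protects the phenazine ethosulfate, the strong buffer holds the pH, and 30°C suits Kuenenia.

Oxygen matters more, because the mediator would pass it electrons from your small ascorbate supply, and it could turn nitric oxide back into nitrite. Your sealed helium atmosphere addresses both. Conversely, ascorbate and mediator might consume some nitrite without enzyme. This should be slow at pH 6.2, but could resemble a weak positive. Nitrite loss also does not identify the product, since Kuenenia can reduce it to ammonium too.

I would mix once, collect the liquid at the bottom, and incubate the sealed vials upright and unshaken under helium, in the dark at 30°C for the full three hours. Include a blank containing column buffer in place of fraction, and have the engineers confirm nitric oxide from the chosen fractions with an established method before judging their sensor against it.

I expect standing vials to reveal weak fractions at least as well as shaken ones. Damage from shaking is only a risk, but I am reasonably sure you gain little by taking it.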